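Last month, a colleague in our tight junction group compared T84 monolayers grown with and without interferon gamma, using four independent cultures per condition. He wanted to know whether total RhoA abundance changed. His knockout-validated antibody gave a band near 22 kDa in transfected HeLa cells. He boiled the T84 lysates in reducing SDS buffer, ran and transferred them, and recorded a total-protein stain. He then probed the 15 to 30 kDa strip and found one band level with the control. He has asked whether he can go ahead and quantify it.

Immunoblot bands arise when SDS unfolds and coats proteins, the gel separates them roughly by size, and an antibody marks its target. A protein that has been freed from its partners usually runs close to its predicted mass. Trouble comes when an assembly survives this treatment, as some claudin assemblies do. Endogenous claudin-23 in these same cells can sit near 130 kDa while a transfected control sits at 32 kDa, which calls for an uncut membrane and identification by knockdown.

His target, however, is RhoA. This small GTPase is a monomer whose associations with other proteins come apart on boiling in reducing SDS buffer. The antibody is already validated, and the native band is where it belongs. Cutting the strip was reasonable, and he can proceed in the usual way.

First, he should select an exposure without saturated pixels and confirm with diluted lysate that his load lies in the linear range. He should also inspect the total-protein image for bubbles or uneven transfer.

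Next, he should draw identical boxes around the 22 kDa bands and subtract the background beside each. Dividing each corrected intensity by the total-protein signal in the same lane adjusts for loading. The HeLa lane serves as a positive control and stays out of the calculation.

He should then divide every normalized value by the mean of the untreated group, plot all the cultures individually, and report the fold change with a confidence interval. Each independent culture counts once, even if its lysate was run twice.

Finally, he should record the antibody, observed mass and sample preparation, and keep the original images. The result describes total RhoA abundance, which is what he set out to measure.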